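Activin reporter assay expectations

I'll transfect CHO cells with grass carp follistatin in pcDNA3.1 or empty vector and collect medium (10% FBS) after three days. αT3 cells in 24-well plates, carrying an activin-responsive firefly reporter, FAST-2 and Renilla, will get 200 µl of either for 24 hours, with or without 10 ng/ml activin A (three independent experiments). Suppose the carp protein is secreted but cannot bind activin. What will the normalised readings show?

Activin A signals through receptors on the αT3 cells to phosphorylate Smad2 and Smad3, which work with Smad4 and FAST-2 to drive the firefly reporter. Follistatin blocks this by binding activin outside the cell and covering its receptor-binding surfaces. A secreted protein that cannot bind activin leaves the full 10 ng/ml, roughly 0.4 nM, as available as it is in the control.

Could the crude medium suppress the response and make an inactive protein look active? Three-day CHO medium is partly spent and contains serum proteins and hamster secretions, possibly including some follistatin. To mimic activity of the carp protein, though, these would have to be appreciably more inhibitory in the follistatin medium than in the empty-vector medium. Both come from the same cells, with the same serum, transfection procedure and collection time, and both are applied at the same volume. Expressing one extra secreted protein is unlikely to change that background much. Any dampening should therefore affect both arms alike, while Renilla normalisation corrects for differences in cell number and transfection efficiency. This dose of activin is also normally ample to give clear induction in serum-containing medium.

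Without added activin, the firefly-to-Renilla ratios will be low and similar in the two media. Any basal signal from activin made by the αT3 cells will also be untouched, because the carp protein cannot capture that either. With activin, the ratios should rise clearly, probably severalfold, although the exact size depends on the reporter and cells.

The normalised readings will show essentially the same activin induction in both media, with the carp follistatin response at about 100% of the empty-vector response, within the scatter of your three experiments.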